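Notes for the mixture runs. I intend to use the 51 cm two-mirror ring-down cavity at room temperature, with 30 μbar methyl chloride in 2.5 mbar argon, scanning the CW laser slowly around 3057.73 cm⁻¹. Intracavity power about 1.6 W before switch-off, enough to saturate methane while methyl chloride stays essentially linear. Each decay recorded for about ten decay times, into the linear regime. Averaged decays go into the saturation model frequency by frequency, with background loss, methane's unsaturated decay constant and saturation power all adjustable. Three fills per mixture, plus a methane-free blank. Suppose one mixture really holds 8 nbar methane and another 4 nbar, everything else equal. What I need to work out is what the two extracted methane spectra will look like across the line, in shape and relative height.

Both extracted spectra should be smooth, single peaks with the same centre and width, with the 8 nbar peak twice the height and area of the 4 nbar peak. The shape will be nearly Gaussian, with a Doppler width of roughly 280 MHz (0.009 cm⁻¹) FWHM. Pressure broadening by the argon adds only a few MHz.

Could the standing wave leave a Lamb dip? Near line centre both beams address the same molecules, so saturation can be stronger over a narrow interval. However, the quantity plotted is the unsaturated decay constant, and each decay is followed into the linear regime, where no dip exists. Saturation power is free at every frequency, so extra bleaching at the centre will appear as a lower fitted saturation power, leaving the methane profile essentially intact.

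Methyl chloride stays linear and goes into the background loss, so the blank should give a methane spectrum near zero. Argon sets the same line shape in both mixtures, so doubling the 4 nbar spectrum should overlay it on the 8 nbar one.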